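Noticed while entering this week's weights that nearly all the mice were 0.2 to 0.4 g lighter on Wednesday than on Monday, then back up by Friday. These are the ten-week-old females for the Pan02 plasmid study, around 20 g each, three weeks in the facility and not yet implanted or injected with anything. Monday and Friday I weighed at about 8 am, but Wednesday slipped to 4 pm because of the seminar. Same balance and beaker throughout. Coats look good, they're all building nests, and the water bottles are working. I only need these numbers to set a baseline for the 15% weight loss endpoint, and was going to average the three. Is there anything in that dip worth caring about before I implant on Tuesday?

No, that dip is nothing to worry about, and you can go ahead on Tuesday. Mice do most of their eating and drinking in the dark, so on a standard light cycle they are full at 8 am and lighter by late afternoon. A swing of 0.2 to 0.4 g is only 1 to 2% of body weight, well within the normal daily range. Nearly all of them dropping together at the one late weighing, then recovering by Friday, is just what you'd expect.

For the baseline, I'd average Monday and Friday for each mouse, since those were taken at the same hour, and keep Wednesday in the record with the time noted. Averaging all three would only lower the baseline by about 0.1 g, so there's no harm if you've already done it. If your animal protocol defines baseline as the weight on the day of implantation, use Tuesday's instead. That one is worth taking anyway, in the morning before any anesthesia or injection.

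Multiply each mouse's baseline by 0.85 and put that cutoff on the weighing sheet, so nobody has to calculate it at the cage. I'd add a warning level at 10% loss as a prompt for daily checks, unless your protocol sets an earlier one. For a 20 g mouse, that means a closer watch at 18 g and the endpoint at 17 g.

Once the study starts, stick to mornings where you can, and weigh before dosing on treatment days. Growing tumors add weight and can hide a real loss, so score body condition alongside the weights as they get larger.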